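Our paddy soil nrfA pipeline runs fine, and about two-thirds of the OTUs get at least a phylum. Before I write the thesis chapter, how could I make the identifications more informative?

The biggest gain will probably come from reporting NrfA clades alongside taxonomy. Two-thirds assigned to phylum is respectable for soil, and clades give the remainder a useful identity. One clade can span several phyla, so classifier votes scatter and OTUs can stall at Bacteria.

Collect full-length NrfA sequences from GTDB genomes, including metagenome-assembled ones, with good coverage of paddy groups such as Anaeromyxobacter and the Geobacteraceae. Add the references from Welsh and colleagues (2014) to carry over their clade names, plus related octaheme proteins to expose off-target hits. Align with MAFFT and build the tree in IQ-TREE. Prefix every rank of each reference's lineage with its clade on that tree (CladeX_Bacteria;CladeX_Phylum;...) and rerun your classifier, so votes can accumulate for a clade even when the phylum is uncertain.

To confirm assignments, translate your OTUs, check for stops and frameshifts, add them to the alignment, and place them with EPA-ng. Use gappa to assign the deepest group with a summed placement weight of about 0.9 or more.

If time is short, run DIAMOND blastx against the same proteins and take the common ancestor of hits within 5 to 10% of the best score. Prefixes don't guarantee accuracy, so whichever method you use, test on held-out references trimmed to your amplicon. Short fragments and horizontal transfer often make genus names unreliable.

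Before starting, check what fraction of reads is unassigned, as that third of OTUs may be mostly rare. If you clustered greedily, try OptiClust at 97%, which may separate lumped sequences. Concentrate on the 20 to 30 most abundant or treatment-responsive OTUs, reporting each one's clade, closest cultured relative, amino acid identity and that relative's known physiology.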